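A retinal flat mount is meant to display a whole retina for cell counting. Dissection, however, removes some of the margin, where cells are sparse. The surviving tissue therefore gives too high a density and too low a total, however carefully it is counted.

Flow cytometry of sperm is meant to report how many are alive. In media that prepare them for fertilisation, swimming sperm stick together while dead ones tend to stay single, so the routine exclusion of clumps understates viability. In both methods, a handling step sets aside material that differs in the very property being measured.

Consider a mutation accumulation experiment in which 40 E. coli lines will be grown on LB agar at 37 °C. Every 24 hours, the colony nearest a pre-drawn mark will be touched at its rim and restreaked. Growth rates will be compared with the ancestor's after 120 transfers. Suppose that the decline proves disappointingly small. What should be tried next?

Each transfer keeps one region of a colony and abandons the rest, and when regions differ, such a sample misrepresents the whole. The colony corresponds to the intact retina or sperm suspension, and the untouched interior to the lost margin or excluded clumps. The direction has to be learned from E. coli itself: repeated edge picking gives faster-growing, less stress-tolerant lines than centre picking, probably because the rim rewards growth and the starved centre rewards survival. This plan will understate the decline, making mutations seem milder than they are.

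Retinas can be reanalysed over a shared region, but here each sample founds the next colony, and further transfers would only repeat the selection. Restart from the ancestor. Keep the mark and the fixed colony age, but lift the entire colony, rim included, into 1 mL of sterile phosphate-buffered saline. Vortex until no clumps remain, then promptly streak a dilution that gives well-separated colonies.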